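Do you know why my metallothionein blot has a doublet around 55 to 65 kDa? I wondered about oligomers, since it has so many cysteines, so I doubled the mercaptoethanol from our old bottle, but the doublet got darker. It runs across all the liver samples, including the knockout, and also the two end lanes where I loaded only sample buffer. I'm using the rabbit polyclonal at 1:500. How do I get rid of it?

That's almost certainly keratin, and the old mercaptoethanol is the likeliest source. Skin keratins run at 55 to 65 kDa, and many rabbit sera recognize them. The knockout and buffer-only lanes rule out metallothionein oligomers, while the darkening fits adding more contaminated reductant or better solubilizing keratin already in the buffer.

Make fresh sample buffer from clean stocks with new mercaptoethanol or 50 to 100 mM DTT, wearing gloves and using unopened tubes. On one gel, compare old and new buffer, each with old and new reductant, without lysate. That should identify the culprit. Go back to untouched lysates afterward, since anything already in the old buffer will keep the doublet.

If all four lanes show it, or it runs between lanes, wash the plates, combs and tank, replace the running buffer and try a precast gel. For any remaining signal, dilute the antibody to 1:2,000 or preadsorb it against keratin on a membrane scrap. You can also cut the membrane at 25 kDa before probing.

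Metallothionein itself is only 6 to 7 kDa, though it often runs higher, and it easily passes through membranes. If it's weak, use a Tricine gel, 0.2 micron membrane and a short transfer with 2 mM calcium chloride, then fix with glutaraldehyde. Trust the band that disappears in the knockout.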